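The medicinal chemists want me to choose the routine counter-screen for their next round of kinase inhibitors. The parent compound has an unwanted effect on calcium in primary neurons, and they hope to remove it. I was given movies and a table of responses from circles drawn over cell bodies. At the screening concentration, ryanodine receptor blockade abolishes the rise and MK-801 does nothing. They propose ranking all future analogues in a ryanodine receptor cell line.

Cell-body fluorescence can be governed by store release even while a neuron takes in substantial calcium through NMDA receptors. The likely reason is that stores are plentiful in the soma and the receptors lie mainly on dendrites. If that applies here, the proposed cell line could pass analogues that still cause influx. Two inhibitors read in the same circles cannot tell me otherwise.

I will characterize the parent first. Vehicle and several concentrations will each be paired with buffer, MK-801, store blockers, and the combination, because one concentration can conceal somatic MK-801 sensitivity. I will start MK-801 at 0.5 µM and make sure it inhibits a glutamate response. For stores I will try 200 µM ryanodine and 2.5 µM bastadin 12, since some releasers escape ryanodine alone.

The recordings must include well-focused neurites. Fixed thresholds on pretreatment frames will define somata, neurites, and the full cellular area, with NMDA as a positive control for each. Keeping them apart protects the dim neurite signal. I will subtract background, take the pretreatment mean as F₀, and inspect (F − F₀)/F₀ during the rise at about one minute and the plateau at about five.

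My recommendation will rest chiefly on direct uptake. That means ten minutes with parent and ⁴⁵Ca together, an ice-cold wash in calcium-free buffer with 2 mM EGTA, and counting the lysates. Blockers move the baseline, so fractional block is 1 − (parent with blocker − blocker alone)/(parent − vehicle). These counts cannot be combined with fluorescence to apportion sources.

Should MK-801 block evoked uptake, I will require a neuronal influx counter-screen, particularly as receptor activation may be indirect. Uptake that withstands store blockade probably does not depend on release. This mismatch has been characterized only narrowly, and its location is inferred, so our own uptake and neurite measurements must decide whether it affects this series.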